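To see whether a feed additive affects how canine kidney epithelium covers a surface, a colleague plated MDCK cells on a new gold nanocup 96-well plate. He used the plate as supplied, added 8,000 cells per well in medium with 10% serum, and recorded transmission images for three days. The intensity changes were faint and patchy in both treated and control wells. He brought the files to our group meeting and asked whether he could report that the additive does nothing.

He cannot conclude that yet, because even his controls barely register. The sensor detects cell material lying very close to the gold. Relying on serum for adhesion may leave too little there, and a light inoculum reduces it further.

The most useful changes are a polyethyleneimine (PEI) film and more cells. This positively charged polymer encourages attachment and spreading, and for Caco-2 it tends to give more signal than bare gold, poly-L-lysine or collagen IV. Evidence is narrow and findings vary between labs, so he must check it with MDCK. He should compare those surfaces, titrate PEI from 0 to 1,000 µg/mL, and keep the lowest concentration giving a saturated, reproducible signal with healthy cells. He should also try densities on either side of 20,000, which is not a proven optimum.

His starting procedure is as follows.

1. Put 50 µL of sterile PEI at 100 µg/mL into sample and blank wells, and leave it for two hours at 37°C.
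2. Give the wells two sterile water washes, as residual free PEI harms cells.
3. Equilibrate with warm medium containing additive or vehicle. Only then record the cell-free baseline, because the film and the liquid each affect refractive index.
4. Swap in 100 µL of the same medium holding 20,000 cells, adjusting the number if the well area is unusual.
5. Acquire an image every 15 minutes through 72 hours.
6. Select the colour that responds most to sucrose standards, which may be red. For each frame, compute corrected intensity = pixel intensity − mean cell-free background, and follow covered area and amplitude.
7. Make sure coated blanks remain level, and use crystal violet to verify that any plateau means full coverage. This will not demonstrate tight junctions.

It is unknown whether PEI conceals attachment effects or binds charged additives, so a few uncoated or collagen-coated wells belong in each treatment group.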